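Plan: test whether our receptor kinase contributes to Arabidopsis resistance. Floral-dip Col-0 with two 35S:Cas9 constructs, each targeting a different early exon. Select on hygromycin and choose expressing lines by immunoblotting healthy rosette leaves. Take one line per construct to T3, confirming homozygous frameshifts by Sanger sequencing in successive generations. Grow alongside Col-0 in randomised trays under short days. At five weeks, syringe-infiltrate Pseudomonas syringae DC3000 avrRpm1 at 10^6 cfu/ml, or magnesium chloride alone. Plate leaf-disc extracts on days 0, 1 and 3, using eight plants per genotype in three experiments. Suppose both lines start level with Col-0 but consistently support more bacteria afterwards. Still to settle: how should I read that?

Let's ask what else could make both lines support more bacteria. An off-target cut or a disruptive T-DNA insertion could weaken immunity in one line. However, we have different guides and independent transformations, so unrelated accidents would have to produce the same phenotype. A shared off-target in a close paralogue is conceivable, but both guides would need to recognise it, and nothing given suggests that.

Next, 35S-driven Cas9 often produces mosaic plants, and a Cas9 immunoblot does not demonstrate editing. Here the blot only selects candidates. Homozygous frameshifts confirmed across successive generations establish that the alleles are inherited. Cas9 and the hygromycin marker may still be present, but we have no particular reason to expect either to impair resistance. An early frameshift can also leave some residual function, although that would tend to hide a phenotype, and we see one with both alleles.

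Could the infection assay mislead us? Syringe infiltration bypasses stomatal entry, and equal day-zero counts argue against unequal delivery. Col-0 carries RPM1, so it recognises this strain and restricts its growth. A heavy inoculum could cause widespread hypersensitive collapse and distort the counts, but our dose is roughly tenfold or more below those normally used to produce that collapse. Later differences should therefore reflect bacterial growth or survival inside the leaf.

We should also consider how far the claim reaches. Growth of this strain reflects both basal defence and RPM1-triggered immunity, so the result would not place the kinase specifically in the RPM1 pathway. Our question is only whether it contributes to resistance, and either route would satisfy that.

I would go ahead as planned and read the result as good evidence that the kinase contributes to restricting DC3000 avrRpm1 in Col-0 leaves under these conditions. With two independent, inherited alleles agreeing, I am fairly confident that the risk of an artefact is low.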